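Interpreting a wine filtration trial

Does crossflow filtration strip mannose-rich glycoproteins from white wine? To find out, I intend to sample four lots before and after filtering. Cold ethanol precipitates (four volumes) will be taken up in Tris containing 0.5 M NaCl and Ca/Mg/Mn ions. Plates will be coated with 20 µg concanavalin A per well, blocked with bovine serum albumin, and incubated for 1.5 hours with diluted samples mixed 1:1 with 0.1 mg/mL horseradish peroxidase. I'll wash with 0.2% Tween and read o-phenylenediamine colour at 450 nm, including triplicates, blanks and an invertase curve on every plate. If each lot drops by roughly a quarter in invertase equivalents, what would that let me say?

I read this as a competition assay: peroxidase is itself a mannose-bearing glycoprotein, so wine mannoproteins displace it from concanavalin A. Fewer invertase equivalents should therefore mean more colour after filtration.

Could proteins without mannose mimic that competition by sticking to the wells? They would have to obstruct a substantial share of lectin sites, and also be removed by the filter. With albumin blocking, diluted samples, high salt and plentiful peroxidase competing for 1.5 hours, I expect that contribution to be far too small to explain a drop of a quarter.

I also wonder about wine sugars and phenolics, which could compete for the lectin or affect the enzyme. Ethanol precipitation leaves most small molecules behind, and washing removes what remains before colour development, so neither seems a likely cause.

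I would conclude that crossflow filtration removed roughly a quarter of the concanavalin A-reactive, mannose-rich material from these four wines, most plausibly mannoproteins. I would report it as about 25% fewer invertase equivalents under these filtration conditions. That need not be exactly 25% by mass, since glycoproteins differ in how strongly they compete, but it does support partial stripping.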